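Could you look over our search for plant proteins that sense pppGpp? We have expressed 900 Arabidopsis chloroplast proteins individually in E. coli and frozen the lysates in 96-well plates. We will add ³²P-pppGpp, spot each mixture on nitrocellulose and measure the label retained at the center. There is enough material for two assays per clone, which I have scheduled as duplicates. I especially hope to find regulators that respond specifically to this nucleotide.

Spend those two assays on different conditions: run all 900 lysates once without competitor and once with 100 µM unlabeled GTP.

Your plant proteins sit among E. coli GTP-binding proteins that also capture pppGpp, and overexpressed chloroplast GTPases can widen a plate's spread. A selective sensor could therefore miss the cutoff in both duplicates. GTP should occupy the shared sites and let that sensor stand out. Adding it only during follow-up would be too late, because the clone would already have been dropped.

For each plate and condition, calculate Z = (fraction bound − plate mean)/plate standard deviation, leaving out controls. Keep anything above 2.5 in either pass. Signals that emerge or survive with GTP suggest selectivity, while those that disappear may be real targets that bind both nucleotides. Read the raw fractions too, since a tighter spread alone raises Z, and confirm with purified protein.

Evidence for extra discoveries is thin, so first check that GTP lowers empty-vector and GTPase signals while a known selective binder stays distinct. Titrate it if that fails.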